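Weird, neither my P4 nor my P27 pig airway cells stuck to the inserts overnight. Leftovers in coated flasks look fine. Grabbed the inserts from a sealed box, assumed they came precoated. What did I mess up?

Most likely the inserts were uncoated. Most are sold that way, and "tissue culture treated" doesn't mean collagen coated. With both passages failing and both fine in coated flasks, the cells aren't the problem.

1. Check the box's catalogue number for coating and membrane type. You want tissue culture treated inserts, usually 0.4 µm polyester.

2. Coat fresh ones with whatever works on your flasks, or collagen I at about 50 µg/mL, using 100 µL per 6.5 mm insert. Leave for one to two hours at 37°C, then rinse with PBS.

3. Reseed from your leftovers at about 50,000 to 100,000 cells per insert in expansion medium with 10 µM Y-27632, with 200 µL above and 500 µL below. Include one uncoated insert, and you'll have confirmation tomorrow.

If the box really was precoated, check its expiry and storage, then coat them yourself or try another lot. Before binning the old ones, stain one if the membranes are polycarbonate, because attached cells are almost invisible on those.

Use the P4 cells for anything important, since P27 may attach well and still differentiate poorly.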